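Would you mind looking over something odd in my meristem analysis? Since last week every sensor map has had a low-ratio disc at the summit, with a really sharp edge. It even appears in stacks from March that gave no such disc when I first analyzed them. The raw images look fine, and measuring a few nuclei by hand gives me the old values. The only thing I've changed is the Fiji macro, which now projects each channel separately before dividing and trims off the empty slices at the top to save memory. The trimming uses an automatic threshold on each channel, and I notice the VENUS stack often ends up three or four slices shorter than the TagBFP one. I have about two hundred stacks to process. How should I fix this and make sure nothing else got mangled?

The trimming is almost certainly responsible. VENUS is dimmer, so its threshold discards top slices that still contain the summit nuclei. TagBFP keeps them, giving a low-ratio disc whose sharp edge marks where the cut passes through the dome.

Choose one z range from TagBFP, add a few slices of margin, and apply it to both channels, or simply stop trimming. Also drop the separate projections, since maximum projections can pair values from different depths. Subtract background, measure both channels in the same nuclear masks, and divide afterward.

Test on a few March stacks against your hand measurements, then rerun everything the changed macro touched from the raw files into a new folder. Have it log slice ranges and stop on any mismatch. Closing images between stacks should ease the memory problem.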